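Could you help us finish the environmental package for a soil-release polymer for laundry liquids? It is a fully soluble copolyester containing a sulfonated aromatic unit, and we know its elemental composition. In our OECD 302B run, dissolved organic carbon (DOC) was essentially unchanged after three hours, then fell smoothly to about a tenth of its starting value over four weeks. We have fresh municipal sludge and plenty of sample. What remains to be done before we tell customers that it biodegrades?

Your polymer has cleavable ester links around a unit that may resist attack, and your only sorption check came before much cleavage could occur. Fragments that later stick to sludge or glass count as DOC removal, which can then greatly exceed biodegradation. The essential step is to measure oxygen uptake and DOC in the same bottles.

1. Aerate fresh sludge overnight and wash it. The working range is 100–500 mg/L solids, at 2.5–4 mg per mg test carbon. Start at 100 mg/L solids and 30 mg/L carbon in mineral medium to keep blanks low.
2. Fit replicate sealed bottles with pressure sensors and sodium hydroxide CO₂ traps. Include blanks, a reference, and a toxicity control containing reference plus polymer.
3. Provide headspace oxygen for the polymer's full demand plus 1–1.3 mg O₂ per mg solids, and confirm that allowance from the blanks.
4. Incubate in darkness at a constant 22–25 °C for 28 days, measuring initial and final DOC.
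5. Calculate grams of oxygen as 32ΔPV/(8.314T), using pressure drop in pascals, headspace in cubic metres and temperature in kelvin.
6. Calculate biodegradation as 100 × (test uptake − blank uptake)/theoretical oxygen demand of the dose.
7. Require the reference to reach 60% within 14 days, blanks of at most 150 mg O₂/L, replicate relative standard deviation of at most 20%, and a final pH of 6.0–8.5. Reduce loading if blanks are too high.

Base the claim on oxygen. A shortfall of 10–20 points against DOC is normal, since some carbon becomes biomass. A much larger one, with oxygen below 60%, suggests removal without mineralization. In that case, test the sulfonated monomer alone and analyse the residues.

Evidence for this overestimate is thin, with sorption only inferred, so no correction factor can rescue your existing number. The modified test has not been ring-tested, and even a pass cannot prove that every constituent degrades.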